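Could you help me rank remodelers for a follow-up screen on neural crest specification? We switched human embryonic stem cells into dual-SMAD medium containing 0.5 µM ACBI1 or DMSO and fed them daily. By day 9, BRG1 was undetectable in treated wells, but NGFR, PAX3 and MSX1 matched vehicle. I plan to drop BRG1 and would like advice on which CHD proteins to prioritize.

Flat markers like these can arise when degradation and induction begin together. Residual BRG1 may act in the first hours, or chromatin may respond slowly, so keep BRG1 on your list for now. Repeat with ACBI1 added in pluripotency medium 24 hours before induction. Verify BRG1 loss and retained OCT4 and NANOG at the switch, then dose through day 9 alongside DMSO. Separately vary the start (days 0–3) and, in pretreated wells, the washout (days 0–3). Base your ranking on the pretreated, continuously dosed arm, and establish timing afresh for each other candidate.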